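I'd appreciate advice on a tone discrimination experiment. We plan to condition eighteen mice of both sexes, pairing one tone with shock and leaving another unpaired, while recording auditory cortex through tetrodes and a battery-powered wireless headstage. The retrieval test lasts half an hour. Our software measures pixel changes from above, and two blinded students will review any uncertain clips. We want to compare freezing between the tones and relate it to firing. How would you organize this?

Run a small hardware trial before scheduling the surgeries, and let it decide where your freezing data will come from. Headstages can lead even adult males to settle nose down or with the head cocked, letting the chamber bear the weight. Resting then resembles freezing and could pass for fear of the unpaired tone. Blinded review cannot recover a distinction that the video lacks.

1. Build the lightest, lowest, best-balanced assembly, counting battery, connector, and cement. Evidence is too scant to name a safe mass.
2. Using a camera at floor level, compare habituated, shock-naive mice of each sex with and without it for half an hour. Tally movement, immobility, and propping.
3. If it brings on propping or immobility outside the normal daily range, shed weight or use a counterbalanced tether and commutator, then repeat.
4. With normal posture established, calibrate the software. Confirm low baseline immobility that rises with the paired tone. Report unclear time and test discrimination with it assigned each way.
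5. If much remains unclear, measure freezing only in a parallel group without headstages, and compare firing during each tone with baseline.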